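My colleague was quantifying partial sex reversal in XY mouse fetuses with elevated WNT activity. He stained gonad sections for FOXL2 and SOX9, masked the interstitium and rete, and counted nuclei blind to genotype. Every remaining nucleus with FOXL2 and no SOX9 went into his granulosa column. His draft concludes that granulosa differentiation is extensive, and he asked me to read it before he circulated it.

The counting was careful, but I told him the column probably holds more than granulosa cells. In Znrf3 mutants, which also have raised WNT, supporting-like cells become abundant and express ovarian genes, including Foxl2. They seem to occupy the ovarian poles too, where his masks remove none of them. How much this inflates section counts has yet to be measured.

I recommended repeating the stain with PAX8 and NR5A1 added. He should accept any PAX8 signal above negative-control background, since rejecting only bright nuclei would retain precisely the Foxl2-rich supporting-like cells. FOXL2/PAX8 nuclei then get their own column, and FOXL2 nuclei with neither PAX8 nor SOX9 become "candidate granulosa cells". Both his original definition and this narrower one should appear as percentages of gonadal somatic cells, broken down by pole, centre and mesonephric border.

I also asked him to soften the conclusion. The revised panel lacks validation, and with no clean marker available, precursors and faint supporting-like cells can still slip through. Stating true proportions requires single-cell transcriptomes from individual gonads, clustered with XX and XY controls matched for age and strain.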